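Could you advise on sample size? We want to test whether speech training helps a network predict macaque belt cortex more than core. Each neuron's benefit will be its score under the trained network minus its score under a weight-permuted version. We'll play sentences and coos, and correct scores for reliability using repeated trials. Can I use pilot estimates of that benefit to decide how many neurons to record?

Unequal noise between areas is the obvious concern, but your reliability correction addresses it.

Look instead at the zero from which your effect is measured. A reference that is impaired in some extra way enlarges the effect, and more sampling never removes that bias.

Permuted networks can lose sound information that newly initialized ones transmit, probably because large, misplaced weights saturate units. Your benefits could therefore be inflated, and not necessarily equally in core and belt. You might size the whole experiment to detect a regional difference in sensitivity to that damage.

Fix the reference before calculating power. Create several default-initialized copies of the architecture, with unchanged preprocessing and nothing loaded from the checkpoint, including normalization statistics. In each area, confirm that their early layers predict about as well as the same lagged regression on the network's own input. Then take the effect size and variance from trained minus re-initialized scores, and budget for more neurons if the regional difference shrinks.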